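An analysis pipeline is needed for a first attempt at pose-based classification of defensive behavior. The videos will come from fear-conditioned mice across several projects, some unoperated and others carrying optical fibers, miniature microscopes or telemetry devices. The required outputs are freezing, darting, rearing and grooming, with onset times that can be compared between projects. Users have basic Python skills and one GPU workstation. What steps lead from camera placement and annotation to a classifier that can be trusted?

I would use SLEAP or DeepLabCut for tracking and SimBA for classification, validating separately for each type of hardware.

Standardize on an overhead camera at 30 to 60 fps, with infrared lighting and fixed exposure, ideally adding a synchronized side view for rearing, grooming and head posture. Put a cue-driven infrared LED in frame, and convert pixels to centimeters.

Label about eight body points in 500 to 1,000 frames spanning every device, coat color and chamber. Train, correct the failures and repeat. Rely mainly on trunk points, because implants hide the head and cables keep moving during freezing.

Write definitions before annotating, such as at least one second without movement except breathing for freezing. Have two people score clips containing roughly 100 bouts per behavior. Mice can prop heavy head-mounted transmitters on the floor or wall, making rest and freezing look alike, so even labels your scorers agree on may be wrong. Pilot each device in unconditioned mice, label propped immobility as ambiguous, and check that results hold with it counted either way. If it is common, lighten the hardware or measure freezing in a separate cohort without it. Start with speed and duration rules for freezing and darting, and random forests for rearing and grooming.

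Test on held-out animals and a whole held-out project, because splitting by frame inflates accuracy. Report precision, recall and onset error by device, aiming for agreement close to that between your scorers, roughly an F1 above 0.8 and onsets within 200 ms. Where a group fails despite unambiguous labels, add examples and retrain. Then lock the model and smoothing settings, and spot-check every new cohort.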